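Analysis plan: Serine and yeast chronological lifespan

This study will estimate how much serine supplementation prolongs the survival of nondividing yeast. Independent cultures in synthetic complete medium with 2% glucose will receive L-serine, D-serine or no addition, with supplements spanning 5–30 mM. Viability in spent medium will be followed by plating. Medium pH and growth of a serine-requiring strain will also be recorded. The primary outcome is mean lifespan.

Unsupplemented cultures will define the baseline and will never be pooled with D-serine cultures. For each dose, we will estimate total benefit (L minus unsupplemented), control activity (D minus unsupplemented) and stereospecific advantage (L minus D), with confidence intervals.

We anticipate no D effect at 5 mM and an intermediate benefit at 10–30 mM, where a D baseline would shrink the apparent L effect. Because supporting evidence is narrow, our data will determine the threshold. Neither failed growth rescue nor unchanged pH will count as proof of inactivity, since both can accompany longer survival.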